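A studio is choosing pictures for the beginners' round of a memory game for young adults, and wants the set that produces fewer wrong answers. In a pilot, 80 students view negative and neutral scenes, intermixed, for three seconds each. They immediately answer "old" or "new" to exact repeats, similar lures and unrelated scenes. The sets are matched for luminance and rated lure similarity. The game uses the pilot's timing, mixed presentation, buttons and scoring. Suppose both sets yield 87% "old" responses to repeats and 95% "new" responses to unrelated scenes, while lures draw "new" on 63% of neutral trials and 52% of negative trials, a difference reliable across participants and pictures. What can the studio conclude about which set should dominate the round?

The studio wants fewer wrong answers, so start by counting errors for each kind of trial. Both sets produce 13% errors on repeats and 5% on unrelated scenes. A similar lure is a picture the player has not seen, so the correct answer is "new", giving 37% errors for neutral lures and 48% for negative ones. The whole difference lies in those eleven points.

One could ask whether negative scenes blur memory for detail or just make people readier to say "old". The equal rates on repeats and unrelated scenes argue against a simple general bias, but the studio does not need to settle the mechanism. A wrong button press costs the same whatever caused it.

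Luminance and rated similarity were matched, and the difference holds across participants and pictures, so a few odd images or players are unlikely to explain it. Some unmeasured visual feature could still contribute, but that would affect claims about emotion in general more than a choice between these two sets.

Emotional pictures might gain an advantage after a long delay, and a separate "similar" button might change responses. Neither applies here, because the game keeps the pilot's timing, buttons and scoring. Students are also a reasonable stand-in for young adult players. Shifting the mixture towards neutral scenes could make the remaining negative ones stand out more and alter the size of the gap, but nothing here suggests it would reverse.

The overall benefit depends on how often lures appear. If they make up a third of trials, neutral pictures should produce nearly four fewer errors per hundred answers than negative ones, and without lures the sets should tie.

Neutral scenes should dominate the beginners' round, with the mixed presentation retained. I am confident about the direction for these pictures under these rules, and somewhat less certain of the exact saving once the proportions change. No further pilot is needed to choose.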